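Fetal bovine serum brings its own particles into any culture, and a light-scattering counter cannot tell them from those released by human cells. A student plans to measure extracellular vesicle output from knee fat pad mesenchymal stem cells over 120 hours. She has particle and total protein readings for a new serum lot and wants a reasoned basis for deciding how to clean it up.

Any cleanup removes a fraction R of the particles and a fraction L of the protein. At serum concentration s, background scales with s(1 − R), while protein supply scales with s(1 − L). Maximizing R alone ignores what feeds the cells, so compare R/L as well.

For 100 kDa ultrafiltration, both fractions are high and R/L is near one. Growth factors leave with the protein, so cells can stay viable while multiplying slowly. Polyethylene glycol (PEG) precipitation achieves similar R with L around one half, making R/L about two. It keeps roughly four times the protein, a gap that doubling s cannot close.

Adding volume v of sterile 50% w/v PEG 6000 to serum volume V gives percentage c = 50v/(V + v). Hence v = Vc/(50 − c), and 10% requires 9 mL per 36 mL. Incubate overnight at 4°C, spin for 30 minutes at 1,500 × g, and include the supernatant, sterile-filtered, at 5%.

Protein is only a proxy for growth, and the evidence is modest. She should confirm 120-hour proliferation against the equivalent 4% untreated serum.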